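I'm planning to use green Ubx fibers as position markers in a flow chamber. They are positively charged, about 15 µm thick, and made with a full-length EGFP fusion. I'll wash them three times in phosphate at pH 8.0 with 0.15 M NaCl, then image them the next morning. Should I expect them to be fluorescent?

Best answer: A protein held near a charged solid in modest salt invites the question of whether the solid will bind it. Supports do interfere, as when agarose raises the background around stained microbes, possibly by trapping dye.

With Ubx, the known trouble needs an empty peptide pocket. Stripped leave-one-out GFP seems to stick to the scaffold through negative residues around that gap, blocking rebinding. It needs 1.0–1.25 M NaCl during stripping and refolding, with 0.5 M too low and 1.5 M causing high background.

Your EGFP has every strand in one continuous chain, and these mild washes leave it folded. It has no vacant pocket and nothing to rebind. Expect green fibers, wash them in 0.15 M NaCl as planned, and image with your normal GFP settings.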